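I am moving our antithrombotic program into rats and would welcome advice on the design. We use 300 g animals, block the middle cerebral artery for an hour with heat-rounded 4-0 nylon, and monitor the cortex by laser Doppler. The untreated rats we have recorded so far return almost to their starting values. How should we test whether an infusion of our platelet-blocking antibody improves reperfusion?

First give the antibody something to treat, because simply removing the nylon already restores your rats' flow. A collagen coat activates platelets and is intended to leave thrombosis behind.

For mice, blunted filaments are dipped repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dried to carry about 5 µg, which can cut recovery by more than half. That recipe is provisional and may need adjusting for rats. Weigh batches to establish the load, then pilot against same-diameter bare filaments without heparin. Start antibody testing once controls show a sustained deficit with acceptable survival.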